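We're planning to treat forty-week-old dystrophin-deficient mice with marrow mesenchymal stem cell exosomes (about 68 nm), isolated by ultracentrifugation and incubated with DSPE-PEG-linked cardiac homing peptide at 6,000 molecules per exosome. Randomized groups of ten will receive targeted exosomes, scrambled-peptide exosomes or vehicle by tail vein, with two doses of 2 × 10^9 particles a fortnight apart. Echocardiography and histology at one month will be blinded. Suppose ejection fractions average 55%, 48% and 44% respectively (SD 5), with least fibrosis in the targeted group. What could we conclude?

One thing to weigh is whether the lipid-peptide alters the vesicles. A 68 nm exosome has roughly 20,000 outer-leaflet lipids, so 6,000 additions would be substantial. However, that is the amount offered, insertion is usually partial, and PEG-lipid insertion generally leaves vesicles intact. Your scrambled group also receives the same anchor and loading, so membrane changes are unlikely to explain a difference between the two. Comparing sizes after labelling would confirm that they match.

Unincorporated peptide might also act alone, but each dose contains only about 20 pmol in total, making an independent cardiac effect unlikely.

With ten mice per group and an SD of 5, each difference has a 95% interval of roughly ±4.7 points. The targeted group's advantages of 7 points over scrambled and 11 over vehicle exceed that, while the 4 points between scrambled and vehicle do not.

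You could conclude that the homing peptide improves the exosomes' benefit, giving better ejection fraction at one month, supported by less fibrosis. Scrambled exosomes may help modestly, but that remains unresolved. Greater cardiac delivery is the likeliest explanation, although demonstrating it would take biodistribution measurements.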